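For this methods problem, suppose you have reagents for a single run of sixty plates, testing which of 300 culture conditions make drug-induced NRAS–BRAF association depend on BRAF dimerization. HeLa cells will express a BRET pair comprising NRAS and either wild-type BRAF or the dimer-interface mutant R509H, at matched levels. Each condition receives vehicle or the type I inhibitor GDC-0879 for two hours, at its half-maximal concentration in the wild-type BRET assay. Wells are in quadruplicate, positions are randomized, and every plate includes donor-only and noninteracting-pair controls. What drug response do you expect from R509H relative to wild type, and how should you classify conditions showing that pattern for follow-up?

We start with what raises BRET: drug binds BRAF, favours its active-like conformation, loosens autoinhibition and brings more BRAF close to NRAS. Dimerization can reinforce that association, so we expect a smaller increase with R509H. The tempting move is to label every condition with that pattern dimerization dependent.

Matched expression deals with unequal protein levels, randomization and quadruplicates limit position effects and noise, and the plate controls cover donor bleed-through and bystander transfer. None of them tells us how much drug is bound to each protein.

That matters because a type I inhibitor prefers the αC-in conformation, which dimerization also stabilizes. If drug binding favours dimers, thermodynamic coupling requires that dimers favour drug binding. Weakening the interface can therefore lower apparent affinity, and we are dosing at the wild-type midpoint, where the response is very sensitive to that. For illustration, with a simple binding curve, a fivefold potency loss takes the mutant from 50% to 17% of the same maximum. We would see a two-thirds deficit even if drug-bound R509H associated with NRAS perfectly well. Culture conditions that alter free drug or competing ATP would change that gap, creating apparently condition-specific hits.

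Can we simply add a dose? We already need 300 × 2 × 2 × 4 = 4,800 wells. Assuming 96-well plates, we have 5,760 including controls, and a third treatment would need 7,200. With only one run, the better trade is to replace the half-maximal dose with one that saturates both constructs, chosen from a short titration using spare wells before we dose the rest.

At the planned dose, a weak R509H response carries a substantial risk of reflecting reduced potency, and we could classify it only as mutation sensitive, mechanism unresolved. We should therefore screen at saturation, and advance conditions as candidates for dimerization dependence when wild type responds and the R509H deficit persists.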